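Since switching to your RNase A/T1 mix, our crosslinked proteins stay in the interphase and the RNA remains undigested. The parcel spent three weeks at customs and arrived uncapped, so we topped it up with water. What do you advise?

Replace that vial, because it most likely contains too little enzyme. If liquid leaked out, topping up diluted what remained, along with its buffer and any glycerol. RNases A and T1 are hardy, so three warm weeks alone would be a lesser concern, but an open tube may also be contaminated. With the RNA intact, crosslinked proteins stay at the interphase, so this explains both observations.

1. Ask the supplier for a replacement, giving the order and lot numbers, the customs dates and any photographs. Mention the added water, and check whether a local distributor can ship it.
2. Keep your interphases, since the proteins should still be recoverable. Precipitate and wash them with methanol, then store them at −80 °C.
3. For a quick check, incubate about 1 µg of clean total RNA with the suspect mix, with a trusted RNase and with no enzyme, for 15 to 30 minutes at 37 °C, then run a gel. If the rRNA bands survive the suspect mix but not the trusted one, you have your answer. Include tenfold and hundredfold dilutions, as even a weak stock can clear naked RNA.
4. If the mix performs normally, look at the digest itself. Carried-over phenol or guanidinium, too much SDS, or an undissolved pellet can all prevent digestion. Wash twice with methanol, avoid overdrying, and disperse the pellet by heating and sonication. Let it cool before adding enzyme.
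5. Digest one saved interphase with good enzyme for about four hours at 37 °C, add a second dose and leave it overnight, then repeat the phase separation. A known binder such as nucleolin should move into the organic phase, and stay out of it in a mock digest.

In the meantime, use your previous RNase, or DNase-free RNase A alone, which is usually enough to release the proteins. I wouldn't compensate by adding more of the damaged mix, and I'd keep to one enzyme lot for any samples you plan to compare.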